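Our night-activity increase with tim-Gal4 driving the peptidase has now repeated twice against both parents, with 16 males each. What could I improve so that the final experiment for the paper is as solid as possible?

The most valuable addition is tim-Gal4 driving two unrelated proteins, such as lacZ and luciferase, ideally from the same vector and landing site. With this driver, even an irrelevant protein can shift day/night activity while rhythms stay normal. These crosses match mini-white dose and control for protein load, which parents and repeats don't. Claim specificity only if the peptidase differs from both proteins and its parents.

Add a catalytically dead peptidase if you can, with comparable expression confirmed, to test whether enzyme activity matters. It can't replace the unrelated proteins, since a shared phenotype could reflect binding, residual activity or load.

Keep the driver and every UAS line as heterozygous controls, with lines backcrossed five or six generations. Use about 32 males per genotype, three to five days old, in each of three runs from independent crosses. Spread genotypes across monitors and shelves, allow two days to settle, then record five days of LD at 25°C and a week of darkness for period and rhythm strength. Run females separately if you want a general claim.

Fix the primary measure and dead-fly exclusions beforehand. Report absolute day and night counts, night fraction, sleep and activity per waking minute, which separates lost sleep from hyperactivity. Analyze one value per fly with run as a blocking factor, and show effect sizes against every control.

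If you have room, Clk856-Gal4 would test whether clock neurons are responsible, and tub-Gal80ts whether adult expression is enough. To claim that the peptidase normally regulates night activity, you'll also need a knockdown or mutant.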